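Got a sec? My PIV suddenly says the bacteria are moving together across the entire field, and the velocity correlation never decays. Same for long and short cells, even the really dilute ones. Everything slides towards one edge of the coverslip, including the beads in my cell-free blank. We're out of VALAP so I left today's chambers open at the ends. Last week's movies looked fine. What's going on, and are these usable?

That's almost certainly flow driven by evaporation from the open ends. The beads in your blank show that the liquid itself is moving, and that shared velocity keeps the correlation from decaying.

Seal fresh chambers with petroleum jelly or silicone vacuum grease, or make VALAP by gently melting equal weights of petroleum jelly, lanolin and paraffin. Wait a few minutes, then check that the beads in a blank only jiggle. If they still drift, look for leaks or bubbles, and check a bead stuck to the glass: if that moves too, the slide or stage is drifting. Film at a consistent time soon after sealing, since dense suspensions run out of oxygen quickly.

Today's movies may be partly usable. Subtract each frame's mean velocity vector and recompute the correlation. If the blank drops to noise and the dilute samples decorrelate over a short distance, as they should, the drift was uniform enough for a preliminary comparison. I'd still reshoot for final numbers, because subtraction also removes real large-scale motion, and shear aligns long cells more than short ones, which biases the very comparison you're making.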